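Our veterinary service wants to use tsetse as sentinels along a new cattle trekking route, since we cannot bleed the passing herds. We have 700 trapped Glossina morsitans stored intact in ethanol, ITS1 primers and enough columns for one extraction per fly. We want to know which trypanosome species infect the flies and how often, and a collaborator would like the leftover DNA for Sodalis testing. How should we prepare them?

Cut off each head with its proboscis using a fresh blade, extract that alone, and store the body. Whole flies would inflate your estimate, because swallowed trypanosome DNA reportedly lasts up to eight days in abdomens but leaves heads within 24 hours. The same extract yields Sodalis, T. vivax, T. congolense and T. brucei, the last much more often than dissection would suggest. Report positives as a proxy for infection that misses midgut-only cases. The clearance times are preliminary, so compare some paired abdomens if you obtain spare columns.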